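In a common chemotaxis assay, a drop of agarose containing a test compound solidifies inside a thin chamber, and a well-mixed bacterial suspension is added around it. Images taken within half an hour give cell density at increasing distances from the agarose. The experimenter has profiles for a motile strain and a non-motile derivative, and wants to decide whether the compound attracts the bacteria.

Non-motile cells loaded this way can be nearly absent beside the gel, reaching bulk density only farther out.

**Does that indicate repulsion?**

No. The likely, though unproven, cause is undisplaced liquid that only swimmers cross quickly. Check that the band also appears without the compound.

**What happens if that profile is the baseline?**

Even indifferent swimmers look strongly attracted, because the denominator approaches zero.

**Which comparison answers the question?**

Use swimmers that are not responding, either receptor mutants or the motile strain facing plain buffer agarose. Normalize time-matched profiles to their plateaus, then divide test by control.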